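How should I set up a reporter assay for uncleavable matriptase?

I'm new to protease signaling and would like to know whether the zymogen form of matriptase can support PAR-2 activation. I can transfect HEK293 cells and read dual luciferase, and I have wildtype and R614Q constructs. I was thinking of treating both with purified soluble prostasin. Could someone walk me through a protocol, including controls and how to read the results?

Have the cells make the prostasin themselves. In HEK293 cells, R614Q gives no response to soluble prostasin that works on wildtype, but it does signal alongside coexpressed active, membrane-anchored prostasin and HAI-1. Your current plan would make a functioning zymogen look dead, and the healthy wildtype response would give you no warning.

1. Get a plasmid for full-length, active prostasin, and make sure the membrane anchor is intact. You also need one for the inhibitor HAI-1.

2. Seed a 24-well plate. Into each well, transfect 100 ng of prostasin, 100 ng of wildtype or R614Q matriptase, 100 ng of HAI-1 and 100 ng of PAR-2. Include 50 ng of serum response element firefly reporter and 20 ng of Renilla reporter.

3. Prepare wells that substitute catalytically dead S805A matriptase, wells that substitute inactive S238A prostasin, and wells with just one protease. These all remain close to background in this assay. Don't let HAI-1 vary between wells.

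4. To check your original idea, add a set on the same plate that gets purified prostasin instead of its plasmid. Give each set corresponding wells with no matriptase.

5. Normalize firefly to Renilla, then compare each condition with its corresponding wells lacking matriptase. Look for a modest rise. If R614Q rises only with the plasmid, your purified-protein assay is failing to detect genuine activity.

The difference might reflect a need for anchored prostasin or for a continuous supply of it. The protocol works either way, at the cost of control over dose and timing.

You should see R614Q come out roughly level with wildtype, but that doesn't demonstrate full function. The response is small, and HAI-1 restrains cleaved matriptase while apparently sparing the zymogen, so a gap could go unseen. If R614Q clears your negative controls, report that matriptase supports PAR-2 signaling without activation cleavage under these conditions.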